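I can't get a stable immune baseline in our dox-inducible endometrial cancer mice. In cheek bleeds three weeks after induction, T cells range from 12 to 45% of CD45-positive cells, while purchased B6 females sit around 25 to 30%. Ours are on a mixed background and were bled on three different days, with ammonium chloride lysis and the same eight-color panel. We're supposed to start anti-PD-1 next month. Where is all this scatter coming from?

My best bet is the mixed background, with bleed day adding to it. Purchased B6 mice will underestimate your colony's normal spread.

1. Background strongly affects T cell proportions. If it is responsible, individuals will keep their rank on repeat bleeds, and Cre-negative littermates will scatter too.
2. Processing and handling can shift a whole session, so plot your existing data by day. Standardize bleed time, lysis and time to staining, and gate on live singlets.
3. Neutrophil expansion from tumors or uterine inflammation can lower the percentage without any loss of T cells. Check whether the low mice have more CD11b-positive, Ly6G-positive cells, or more high side scatter events.

Rebleed a few high and low mice on one morning, once your sampling limits allow, alongside Cre-negative littermates on dox and two or three B6 references. Add counting beads to a fixed blood volume to get cells per microliter.

If unexplained scatter persists only in Cre carriers and your driver is Pax8rtTA;TetOCre, compare thymus weight and histology in induced, never-treated and Cre-negative mice. That driver can recombine in thymic epithelium without dox, causing overgrowth if the whole RB family is inactivated. Whether it affects T cells with other mutations is unknown.

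I wouldn't delay anti-PD-1 for the scatter alone, since blood percentages say little about the tumor infiltrate. Randomize by tumor burden and litter, use isotype-treated littermates, and compare each mouse with its own baseline. If the spread comes from the background, allow larger groups now and backcross for later studies.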